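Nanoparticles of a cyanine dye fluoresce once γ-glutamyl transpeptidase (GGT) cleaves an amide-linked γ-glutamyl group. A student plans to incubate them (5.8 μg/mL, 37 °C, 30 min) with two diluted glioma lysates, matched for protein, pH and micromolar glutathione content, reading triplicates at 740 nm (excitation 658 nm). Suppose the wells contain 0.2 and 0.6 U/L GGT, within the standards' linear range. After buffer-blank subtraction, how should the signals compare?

I start from the enzyme: at a fixed probe concentration and incubation time, product formation is proportional to GGT activity, provided the response stays linear. Both wells fall within the standards' linear range, so substrate depletion and detector saturation should not appreciably compress the comparison.

Could something else in the lysate switch the probe on? Salts, thiols, amino acids, oxidants and reductants are all present, and a buffer blank would miss their contribution. An equal false signal in both wells would pull the ratio toward one. To bring it from three down to two, that signal would have to equal the entire enzymatic signal of the weaker sample. Yet activation requires breaking an amide bond, which is very stable over 30 minutes at 37 °C and near-neutral pH. Micromolar thiols, salts and amino acids will not cleave it appreciably, and strong oxidants would be more likely to bleach a cyanine than unmask it. In diluted lysate, I expect this background to be small.

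I also consider glutathione as a natural GGT substrate that competes with the probe. Even micromolar amounts could slow probe cleavage somewhat, but the concentrations are matched, so both rates should fall by about the same factor. Faster glutathione consumption in the more active well should be only a secondary effect. Matched protein and pH similarly make any effects on dye brightness common to both samples. These could shift absolute activities read from buffer standards, but they largely cancel in the ratio.

After subtraction of the probe-in-buffer blank, the 0.6 U/L lysate should give about three times the 740 nm signal of the 0.2 U/L lysate, and that difference can reasonably be read as a difference in GGT activity.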